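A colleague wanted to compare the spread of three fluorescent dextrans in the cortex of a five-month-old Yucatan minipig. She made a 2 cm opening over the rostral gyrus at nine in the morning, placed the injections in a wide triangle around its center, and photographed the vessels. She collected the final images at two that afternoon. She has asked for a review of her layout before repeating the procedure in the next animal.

An opening in a young pig's skull frames different cortex as the bone grows and remodels. Over one to three and a half months, lateral sites at this location can end up under bone, which is a reason to inject medially when imaging must wait. Her images were finished five hours after opening, far too soon for growth to move the rim. The centered triangle is therefore sound, since it separates the dextrans and leaves room for the objective. She should repeat it as planned, continuing to avoid surface vessels.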